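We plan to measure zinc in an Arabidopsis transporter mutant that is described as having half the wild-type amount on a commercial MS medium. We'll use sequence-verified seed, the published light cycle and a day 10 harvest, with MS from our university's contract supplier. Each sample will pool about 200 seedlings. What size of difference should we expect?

A mixed-up seed stock would be the first worry, but your sequencing disposes of it. What limits my forecast is that you are borrowing an effect size across suppliers with no overlap. Supposedly equivalent products differ beyond their named ingredients, and a result may depend on that remainder. Rat arteries, for instance, keep their response to flow after euthanasia with one pentobarbital brand and almost lose it with another, perhaps owing to the additives.

For you, the brand that matters is the medium's. Some MS contains citrate, 50 µM in one product, though the standard formula has none. It can lower iron, and it can decide whether a ten-day-old mutant has half the normal zinc or looks normal. That rests on one mutant, and I don't know either powder's contents, but you could see anything from the full deficit to none, and wrongly reject the published finding.

Prepare your baseline from individual salts, with separate portions at 50 and 100 µM citrate, all at pH 5.7. Grow both genotypes on these and on the published product, in at least triplicate. If the deficit depends on citrate, it should be small or absent at baseline and widen with the addition, and you should describe it as conditional.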